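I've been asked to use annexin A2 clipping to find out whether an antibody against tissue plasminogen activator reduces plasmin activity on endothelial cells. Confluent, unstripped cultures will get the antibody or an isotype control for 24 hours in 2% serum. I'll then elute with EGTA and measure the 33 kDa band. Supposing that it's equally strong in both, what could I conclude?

I'd be interfering with one process and measuring only an end product. If a separate process yields that product too, even a complete block can look like a failure. Mouse nerves do this when given a high dose of lidocaine. They release the peptide CGRP even without the ion channels needed at a lower dose, because another mechanism takes over.

My band is like that peptide, and serum could be supplying the other mechanism. I might discard an antibody that works perfectly well.

In fact, in these cultures the 33 kDa form can come mainly from a chymotrypsin-like activity, probably in the serum. Plasmin cuts close by, and inhibiting it barely changes the band in unstripped cells. So an unchanged band would tell me almost nothing about the antibody.

I'll strip first, which makes plasmin's contribution easier to see, and compare antibody with control during recovery in 30 µM fresh chymostatin. I'll also run both without chymostatin. Wells with chymostatin plus 0.66 µM α2-antiplasmin will be my benchmark, since it takes both to preserve the protein. An effective antibody should move the chymostatin-treated sample towards that almost entirely 36 kDa pattern.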